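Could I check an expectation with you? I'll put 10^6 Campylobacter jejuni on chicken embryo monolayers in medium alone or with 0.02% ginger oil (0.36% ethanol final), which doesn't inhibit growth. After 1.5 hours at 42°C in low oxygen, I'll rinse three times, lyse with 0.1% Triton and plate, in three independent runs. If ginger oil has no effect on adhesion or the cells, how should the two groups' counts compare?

The first thing I notice is that only the ginger oil wells get ethanol, so any solvent effect would be credited to the oil. Is there enough to matter? At 0.36%, you have roughly 60 mM, within the range that cultured cells generally tolerate as a vehicle, and the exposure lasts just 1.5 hours. Appreciable membrane damage or protein denaturation usually takes several percent or more. You also know that the mixture doesn't inhibit growth, and three rinses will remove it before lysis and plating. To shift the counts noticeably, attachment would have to be unusually sensitive to ethanol, and nothing here suggests that.

So I'd expect about the same counts in both groups, with a treated-to-control ratio near 1. Both get the same inoculum, rinses and Triton exposure, so losses along the way should match. Individual runs may differ by a few tens of percent through rinsing and plating scatter, but you shouldn't see a consistent drop or rise with ginger oil across the three.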